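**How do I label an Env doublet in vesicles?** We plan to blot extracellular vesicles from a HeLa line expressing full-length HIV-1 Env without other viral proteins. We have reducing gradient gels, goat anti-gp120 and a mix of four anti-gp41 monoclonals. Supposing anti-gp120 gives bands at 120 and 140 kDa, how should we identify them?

**Best answer:** You're distinguishing stages of maturation, and a marker that works at one stage can leave another invisible. In fetal mouse ovaries, staining for TEX14 misses many young bridges between germ cells, because that protein arrives gradually.

Your unseen early stage could be gp160. On virion blots, anti-gp41 mixes can detect free gp41 strongly yet miss probable precursor at 140 kDa, for unknown reasons. If that extends to vesicles, which needs checking, you could wrongly label everything gp120.

Write "putative gp160" for now. Test with the membrane-proximal external region antibody 2F5 at 2 µg/ml, provided your Env carries its epitope. Include Env-free vesicles and a comparable load of known gp160, which must stain before you trust a negative. Weak specific staining at 140 but not 120 kDa supports precursor. Back it up with GNA lectin, which should prefer the upper band, and complete PNGase F digestion, which should leave anti-gp120 products near 60 and 90 kDa.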